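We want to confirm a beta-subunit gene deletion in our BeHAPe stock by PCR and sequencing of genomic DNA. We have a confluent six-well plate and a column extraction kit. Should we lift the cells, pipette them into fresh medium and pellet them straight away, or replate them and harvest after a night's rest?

Harvesting does put live cells through rough treatment just before an assay, and that can mislead. Candida mutants without trehalose die in ordinary saline dilutions, probably osmotically, and are undercounted. BeHAPe cells have their own weakness: fresh medium and shear make them bleb, so that patch pipettes struggle to seal.

For this to distort a result, though, the measurement must depend on the cells' condition. Your cells may well bleb, but you are reading their genomic sequence, and a bleb can neither create nor repair a deletion.

Take the first route. Lift, resuspend in fresh medium, pellet and extract the same day, then run the PCR with your usual parental and no-template controls.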